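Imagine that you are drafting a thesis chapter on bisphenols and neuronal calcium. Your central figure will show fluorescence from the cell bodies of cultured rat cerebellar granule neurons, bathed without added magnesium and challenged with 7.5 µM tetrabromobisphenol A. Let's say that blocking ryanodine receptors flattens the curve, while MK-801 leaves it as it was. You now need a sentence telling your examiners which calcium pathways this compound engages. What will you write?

You will be tempted to write "stores alone," and you would be wrong. The compound also drives substantial NMDA receptor-dependent entry here, which your figure cannot show.

So extend the concentration range, and follow every negative MK-801 result with a ten-minute ⁴⁵Ca uptake assay. Give each blocker its own compound-free control and subtract that, remembering that MK-801 cuts resting uptake roughly in half. When MK-801 shrinks the uptake that remains, write that the somatic rise depends on stores and that NMDA receptor-dependent influx accompanies it.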